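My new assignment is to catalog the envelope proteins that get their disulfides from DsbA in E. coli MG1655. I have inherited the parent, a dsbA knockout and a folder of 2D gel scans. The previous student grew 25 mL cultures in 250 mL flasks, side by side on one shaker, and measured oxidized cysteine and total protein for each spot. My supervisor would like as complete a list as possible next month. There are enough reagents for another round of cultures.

These scans show whether a protein ended up oxidized, whatever oxidized it. In aerated cells, some DsbA substrates form disulfides anyway, probably through air oxidation. For a stable protein, the reduced fraction is roughly the oxidation half-time divided by the sum of that half-time and the doubling time. A five-minute half-time and hourly doubling would leave only 8% reduced. Sharing a shaker does nothing about that, so I need cultures short of oxygen.

1. I will grow both strains in MOPS-glucose at 37 °C in 15 mL screw-cap tubes, filled completely and sealed, with an aerated pair alongside and independent replicates.
2. I will try a starting OD600 of 0.01–0.02, unshaken, so most protein is made after oxygen drops. That inoculum is untested, so I will follow growth in spare tubes and leave harvest tubes shut.
3. At OD600 0.4, or sooner if growth is flattening, I will open each tube, immediately put 1.8 mL into 200 µL of ice-cold 100% (w/v) TCA, and ice it for at least 20 minutes.
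4. I will block free thiols, reduce and label the oxidized ones, and run gels.
5. I will normalize label and stain to EF-Tu, GapA, AhpC and GroEL. Using total label would shrink real differences, because substrates carry much of it.
6. Within each oxygen condition, I will divide the parent's label-to-protein ratio by the knockout's. Reproducible values of 1.5 or more make candidates, which I will check for envelope location and conserved cysteine pairs. Missing spots may be degraded substrates.

OmpA is my control. It should stay oxidized in the parent and lose far more label in the sealed knockout than in the shaken one. Otherwise, I will look for bubbles, oxidants in the medium or oxidation during handling.

The evidence for this oxygen effect is narrow, and filled tubes alter metabolism without being strictly anaerobic. My catalog will therefore state the condition behind each hit, without claiming that all of them need DsbA in air.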